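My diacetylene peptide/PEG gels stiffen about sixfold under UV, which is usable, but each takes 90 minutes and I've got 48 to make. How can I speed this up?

Irradiate them together. A 254 nm crosslinker cabinet or bank of tubes should take 12 to 24 gels at once, cutting 72 hours to between three and six.

Check your wavelength too. Diacetylenes barely absorb at 365 nm, so switching to 254 nm could reduce exposure to minutes. If you're already there, remove any plastic or glass covers, move the lamp closer and flip the gels halfway. Casting them about 1 mm thick also helps.

First, test spare gels at 5, 15, 30 and 60 minutes in the new setup, and use the shortest exposure that gives your sixfold stiffening. Judge by modulus, since color can saturate earlier. Keep the gels on a cool tray with water alongside, because drying also stiffens them, and rotate positions to even out the dose.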